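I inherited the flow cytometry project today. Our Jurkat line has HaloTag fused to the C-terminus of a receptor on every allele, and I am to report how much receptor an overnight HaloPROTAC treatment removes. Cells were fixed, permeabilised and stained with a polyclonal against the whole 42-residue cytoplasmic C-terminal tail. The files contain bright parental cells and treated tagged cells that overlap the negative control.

I cannot interpret that dim population until I know that untreated tagged cells stain. Polyclonal sounds reassuring, but a short tail may offer very few epitopes, and attaching a tag can destroy recognition altogether. Even denaturation might not recover it. I have no good estimate of that risk, so I will test it.

I will stain untreated tagged cells with this serum and, separately, an ectodomain antibody, then confirm the fusion's size by blot. If only the ectodomain antibody works, I will repeat the treatment with it, using untreated tagged cells as my baseline.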